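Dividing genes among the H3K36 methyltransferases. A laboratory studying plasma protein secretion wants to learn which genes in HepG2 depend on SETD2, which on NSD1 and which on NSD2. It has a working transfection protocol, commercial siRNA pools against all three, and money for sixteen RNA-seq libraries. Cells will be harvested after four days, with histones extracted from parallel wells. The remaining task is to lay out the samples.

The customary layout gives four libraries to each enzyme and four to the control, which assumes that every enzyme is expressed. Cancer lines can lack even widespread chromatin regulators, and in HepG2 the NSD1 message is about a hundredfold scarcer than TBP, or scarcer still. That arm would probably record only noise and off-target responses. These would pass for target genes, while the unchanged histone mark would suggest redundancy or failed transfection. The first two steps below therefore matter most.

1. Consult control RNA-seq, ideally from two independent sources. Calculate parts per million as 1,000,000 × the gene's value ÷ the protein-coding total, and set it beside TBP. Values below about 1 are suspect. Avoid percentiles, since an almost silent gene can outrank thousands of silent ones.

2. Examine the laboratory's own stock by RT-qPCR and western blot, alongside a line known to express each target. Include a control lacking reverse transcriptase and inspect raw Ct values. Low RNA does not prove that protein is absent, so retain any arm whose siRNA removes a correctly sized band. Reports of NSD1 knockout effects in HepG2 remain unexplained and cannot replace this test.

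3. Reassign the libraries of undetectable targets. If only NSD2 and SETD2 pass, use four replicates each of the non-targeting control, the two single knockdowns and the double, at constant total siRNA. Independent siRNAs are another good use of the spare arm.

4. Pursue NSD1 in an expressing line, or restore it in parallel with a catalytically inactive version. Other liver lines may well express it.

5. Adjust the predictions. Without NSD1, depleting NSD2 may lower H3K36me2 more sharply. This needs testing, and the resulting targets may differ in cells with both enzymes.

6. Before sequencing, verify that each target fell from a clearly measurable level and blot its mark against total H3. Afterwards, validate key genes with independent reagents or rescue.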